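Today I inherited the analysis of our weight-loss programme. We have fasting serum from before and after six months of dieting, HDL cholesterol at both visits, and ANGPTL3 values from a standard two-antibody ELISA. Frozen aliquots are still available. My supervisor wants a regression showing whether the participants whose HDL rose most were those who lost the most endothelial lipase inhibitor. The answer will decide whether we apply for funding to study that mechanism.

My predictor has to represent protein that can inhibit the lipase, and that means trimers. The kit's recombinant standard is mostly trimer, but serum ANGPTL3 seems to be mainly full-length monomer. Two different epitopes count both, probably overstating trimers more than twofold. A constant excess would merely rescale my slope, but dieting might shift the proportion, creating or hiding an association. I need new measurements.

First, I will split an N-terminal monoclonal, biotinylating half for capture and labelling half for detection. Once captured, a monomer has nowhere to bind the detector. I will calibrate with wild-type protein after checking its trimer content by mass photometry, and divide ng/mL by 190 for nM of intact trimer.

Second, I will run pooled serum through Superdex 200 and assay the fractions for trimer, total and ANGPTL3/8. I expect one early trimer peak, ANGPTL3/8 slightly later, and a larger, overlapping monomer peak in the total assay.

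Third, I will repeat that with separate spikes. Wild type should lift the trimer peak. The trimerisation-defective mutant L124A should lift the second total peak and hardly affect the trimer signal.

Fourth, I will confirm the monomer by immunoprecipitation and blue native PAGE, since it elutes too early in serum for size markers to be trusted. I will also test purified ANGPTL3/8, whose two ANGPTL3 chains could bridge my antibodies, and correct for any signal or change clones.

Finally, I will regress HDL change on trimer change, reporting total, ANGPTL3/8 and the trimer-to-total ratio in matching units for both visits. The fasting collections help, because meals raise ANGPTL3/8 and slightly lower trimers.

I should tell my supervisor that monomer predominance rests on few healthy donors, and its inactivity on mutants in vitro. My assay also counts larger oligomers, and it will not give percentage inhibition in vivo.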